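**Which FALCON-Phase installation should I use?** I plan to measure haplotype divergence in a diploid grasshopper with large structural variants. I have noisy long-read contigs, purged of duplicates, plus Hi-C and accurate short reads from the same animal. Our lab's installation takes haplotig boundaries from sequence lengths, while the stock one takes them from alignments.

**Best answer.** Leftover duplicates are the customary concern, but you have purged those.

What matters is that one route discards edges before measuring. If the thing sought is concentrated there, a modest cut removes much of it. Certain crab organs store a molting hormone in small, easily torn regions, so incomplete dissection can resemble hormone release. Your vulnerable regions are haplotig ends too different to align, and losing them would understate divergence.

Use the lab's installation. Stock FALCON-Phase trims haplotigs to their aligned spans and can drop tens of megabases without warning. Confirm that yours reports every placed haplotig from zero to its full length, with alignments still supplying its location. Compare Merqury results before and after phasing, pooling both phases, and look for almost no rise in missing heterozygous k-mers. Then measure divergence by aligning unzip-style haplotigs to the phased primary assembly.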